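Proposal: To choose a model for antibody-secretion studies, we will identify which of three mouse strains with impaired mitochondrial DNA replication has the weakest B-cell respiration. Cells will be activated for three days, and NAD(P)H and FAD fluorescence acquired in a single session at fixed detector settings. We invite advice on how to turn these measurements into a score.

Review: Day-to-day instrument variation, the customary complaint, does not apply to a single session. More important is that all the candidates carry long-term lesions. An indicator that follows respiration during brief drug treatment need not rank cells whose metabolism has developed differently.

The tempting score is FAD/(NAD(P)H+FAD), with the lowest taken as the worst. But such mutants can keep near-resting NAD(P)H after activation, giving a higher ratio despite reduced respiration. You could discard your best model. The cause is unresolved and the effect is inconsistent across laboratories, so look for it in each strain.

I recommend screening by the NAD(P)H response to oligomycin. Equilibrate resting and activated cells from every strain and its controls for 45–60 minutes, both with and without glucose. Record both channels, add oligomycin titrated around 10 µM, and read to a plateau. Shortlist strains that barely respond, however high their starting ratio, and make the final ranking by oxygen consumption.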